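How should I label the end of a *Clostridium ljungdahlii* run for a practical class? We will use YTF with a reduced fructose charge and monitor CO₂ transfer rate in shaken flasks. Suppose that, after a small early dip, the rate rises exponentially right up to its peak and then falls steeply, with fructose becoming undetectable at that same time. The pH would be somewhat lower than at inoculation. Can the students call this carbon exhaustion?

Yes, have them label it carbon exhaustion. An exponential rise that ends in a steep fall just as the fructose disappears is what a culture does when it runs out of sugar.

The curve that needs a different reading is one where the rate stops rising and stays level while fructose is still available. *C. ljungdahlii* does that in standard YTF because the medium provides too little iron, and such a plateau calls for cultures with and without added iron before anyone blames acid. In the run you describe, the rate keeps accelerating until the sugar is gone, so there is no stalled period to explain.

The small early dip doesn't alter this, since it appears in YTF even when iron is plentiful. The lower pH is also expected from an organism that turns fructose into acetic acid.

Ask the students to plot fructose and CO₂ transfer rate on the same time axis, mark where depletion meets the sharp fall, and record that as the end of the batch.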